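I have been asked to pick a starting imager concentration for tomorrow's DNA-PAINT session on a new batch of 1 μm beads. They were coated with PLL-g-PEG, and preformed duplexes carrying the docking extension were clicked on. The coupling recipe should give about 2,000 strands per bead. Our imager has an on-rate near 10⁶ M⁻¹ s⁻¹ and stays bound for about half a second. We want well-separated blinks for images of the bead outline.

Can I plan from the expected loading? I would not if these were streptavidin beads saturated with biotinylated linker and hybridized with docking strands afterward. Those can show around a thousandth of their nominal sites, and a concentration chosen from capacity gives an almost empty movie. I would then have to count events over whole beads and invert a kinetic simulation.

These beads, however, received ready-made duplexes by click coupling to PLL-g-PEG. There is no saturated streptavidin layer and no later hybridization onto it, and this chemistry gives roughly the expected counts. The recipe's figure is a reasonable starting point.

The mean number of bound imagers is approximately N × k_on × c × bright time. I want about 0.2 per bead, so c = 0.2/(2,000 × 10⁶ × 0.5), which is 200 pM. That predicts 0.4 blinks per second, or about 700 per bead in half an hour.

I will prepare 200 pM, use 100 ms frames with inclined illumination, and adjust as usual if the live view shows overlapping spots.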